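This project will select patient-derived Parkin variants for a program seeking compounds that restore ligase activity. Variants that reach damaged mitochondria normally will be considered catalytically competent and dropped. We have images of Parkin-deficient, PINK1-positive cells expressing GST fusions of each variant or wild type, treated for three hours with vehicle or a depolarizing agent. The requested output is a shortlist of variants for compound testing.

No variant will be dropped on the GST images alone. Recruitment normally reflects catalysis because Parkin deposits ubiquitin that PINK1 converts into further docking sites. Dimeric GST lets even dead Parkin accumulate through phospho-ubiquitin binding, so the proposed rule could discard the very variants we want.

We will reimage every variant with HA and GST, including wild type, C431A and C431A/A320R under both tags. We will score over 100 cells per condition in each of three experiments, with vehicle controls.

- Variants recruited with GST but poorly with HA will be shortlisted as candidate catalytic or activation defects.
- Variants failing with both tags will be checked for defective docking or expression.
- Variants recruited with both will receive lower priority.

Tag rescue is established only by overexpression in one cell line, so classification requires that GST rescue C431A here and that A320R abolish this rescue. Ubiquitination assays will confirm the shortlist.

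To examine E2 binding, we will exploit multivalency deliberately, pairing Ash-tagged variants carrying C431A with tetrameric Azami-Green E2 fusions and looking for foci.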